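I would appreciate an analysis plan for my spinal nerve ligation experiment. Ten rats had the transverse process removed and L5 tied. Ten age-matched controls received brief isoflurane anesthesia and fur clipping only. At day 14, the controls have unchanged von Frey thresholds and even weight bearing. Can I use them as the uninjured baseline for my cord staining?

Yes. Hidden hyperalgesia is a concern when shams undergo nerve exposure with bone removal, which can leave exaggerated responses at two weeks despite normal thresholds and stance. Evidence for that is mixed, so anyone using such shams should check the change in their graded, above-threshold response area against naive rats. Your controls had only anesthesia and clipping, so they have no surgical injury to recover from. Compare thresholds, weight bearing and staining between groups as usual, and describe the differences as effects of the whole operation, including ligation.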